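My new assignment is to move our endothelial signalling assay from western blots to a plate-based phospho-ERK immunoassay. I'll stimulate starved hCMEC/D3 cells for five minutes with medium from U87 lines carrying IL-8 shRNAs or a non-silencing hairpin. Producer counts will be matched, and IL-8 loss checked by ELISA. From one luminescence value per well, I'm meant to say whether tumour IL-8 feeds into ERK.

Changing the detector won't change what the cells experience. U87 medium switches on their ERK even when diluted fiftyfold, so neat medium alone might make a useful hairpin look ineffective. At twentyfold dilution, IL-8 knockdown lowers phospho-ERK partway, which is the kind of drop I should expect.

I'll therefore split every medium, control included, into a neat portion and a 1:20 portion made up in serum-free medium. They will share one plate with serum-free baseline wells. I'll compare hairpins with control within each strength and report both before judging IL-8.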